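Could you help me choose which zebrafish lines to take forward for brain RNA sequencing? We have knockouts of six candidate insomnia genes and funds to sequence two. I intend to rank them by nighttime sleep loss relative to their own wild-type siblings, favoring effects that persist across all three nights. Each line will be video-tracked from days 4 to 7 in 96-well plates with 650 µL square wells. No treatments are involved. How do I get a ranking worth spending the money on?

Most people would record in open plates, replenish the water daily, and sort the sleep differences. However, that routine exposes each fish to repeated disturbance and a sawtooth in salinity. Concentration scales as 1/(1 − f), where f is the fraction evaporated, so a 10% loss means about 11% more concentrated medium until the next refill. A line sensitive to those conditions could rank highly for the wrong reason.

Base your ranking on sealed plates. Despite the natural concern about oxygen, no harm is evident over your age range. Behavior is reported to be more robust and durable, possibly because salinity stays steady, although neither the size nor the cause of that benefit is established.

1. Try one plate first to learn what share of wells you lose to bubbles, and increase your numbers accordingly.
2. Load larvae singly on the fourth evening after fertilization, mixing knockouts and siblings on each plate. Add embryo medium until it is about level with the rims.
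3. Blot the rims and roll on clear qPCR adhesive film from one edge, pressing around each well. Mark wells with bubbles for removal, since tracking errors become sleep errors.
4. Hold the plate at 28.5 °C, preferably in recirculating water. Choose thresholds with the film attached, confirming them against both lit and dark footage.
5. Keep the film on and the enclosure shut throughout, with no food, water, or fresh medium. Monitor temperature and tracking externally, and handle all six lines identically.
6. Inspect the larvae afterward, and discard data from any other bubbly or leaking wells before looking at group differences.
7. Score immobility of 60 seconds or longer as sleep, and chart sleep and activity for each day and night. Controls need a distinct rhythm and strong daytime activity to the end. If these weaken, investigate health, temperature, and sealing, and compare sealed siblings with open, replenished ones before ranking.
8. Calculate each line's nightly difference from its plate-matched siblings, with confidence intervals, and sequence the two with the largest consistent losses.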